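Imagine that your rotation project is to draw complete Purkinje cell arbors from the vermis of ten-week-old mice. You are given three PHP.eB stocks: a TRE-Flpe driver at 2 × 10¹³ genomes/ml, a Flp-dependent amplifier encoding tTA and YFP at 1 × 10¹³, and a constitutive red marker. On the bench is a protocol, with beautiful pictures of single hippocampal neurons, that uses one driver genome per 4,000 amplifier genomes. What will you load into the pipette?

Most of you would copy the protocol, reasoning that sparse labelling always needs a tiny amount of driver. You would probably get a red cerebellum with hardly a yellow Purkinje cell. Infection is only the first requirement. Enough Flpe must leak from the TRE promoter to recombine an amplifier and start positive feedback, and that depends on copy number, promoter activity and leakiness in the particular cell type.

So first, and most importantly, choose your starting ratio by target. CA1 suits 1:10,000 to 1:1,000, cortex about 1:300, and Purkinje cells about 1:30. You need over a hundred times more driver than that protocol supplies.

Second, calculate in genomes. Multiply driver titre by driver volume, divide by its dilution factor, and then divide by amplifier titre times amplifier volume. Here, 1 µl of twentyfold-diluted driver with 3 µl of amplifier gives 1:30. Add 1 µl of twofold-diluted marker.

Third, bracket that value with 1:10 and 1:100, diluting the driver about 6.7-fold and 67-fold, and use replicate animals. Leave the amplifier at 60% of the volume. Never thin out the finished mixture, because activation falls nonlinearly with genomes per cell.

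Fourth, inject about 250 nl locally, wait three weeks and image native fluorescence. Retro-orbital delivery is no substitute, as it can label almost nothing.

Fifth, count yellow cells among red Purkinje cells. Expect very roughly one in ten, with visible spines, plus some granular layer interneurons. If red is strong and yellow is scarce, add driver. If red is weak, check delivery and consider another serotype. Labelling is densest at the injection centre, so select the ratio that separates arbors a little way out.

The cerebellar figures have had limited testing, which is why you confirm them with your own stocks. Do not carry them over to Cre drivers, which can label more densely, and check cell health in longer experiments.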